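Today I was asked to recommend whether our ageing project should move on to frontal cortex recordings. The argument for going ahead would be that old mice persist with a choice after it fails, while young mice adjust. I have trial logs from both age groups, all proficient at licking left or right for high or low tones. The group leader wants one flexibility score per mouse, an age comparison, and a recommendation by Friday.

The recommendation rests on what that score measures. Proficient mice make few mistakes, so any stretch spent ignoring tones and licking one spout supplies an outsized share. Pooled over trials, a mouse that switches after errors while working can score as a repeater. If old mice simply disengage more, we could spend months recording in search of the wrong deficit. I'll make the engaged-trial score primary.

First, within sessions, I'll set win_k to the choice k trials ago (+1 right, −1 left) when rewarded and zero otherwise, and build err_k equivalently for failures. Each mouse gets this fit, with k from 1 to 7:

logit P(right) = session bias + tone terms + Σ(a_k·win_k + b_k·err_k).

Second, I'll look for positive b_k that barely shrink with lag, and for repetition becoming likelier with each successive error. Both point to disengaged runs.

Third, I'll fit a GLM-HMM, which infers transitions between hidden states with different logistic choice rules. Its inputs will be tone and bias. I'll try one to four states from multiple starting values and compare likelihood on withheld sessions. If one state does equally well and both warnings are absent, pooling is fine.

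Fourth, I'll identify engaged states by steep psychometric curves and rare mistakes on easy tones, assigning trials at 0.8 posterior probability and trying other thresholds.

Fifth, I'll refit engaged and disengaged trials separately, carrying over their original histories. The score is engaged b_1, negative for switching. Each age group gets engaged, disengaged and pooled weights, intervals across mice, and error counts, since scarce errors may leave the comparison inconclusive.

Finally, I'll recheck both warnings in engaged trials and run the entire procedure on simulated mice with each group's state dynamics but no history effects. Removing repetitive runs could create switching by itself. The reversal is documented for just one task, so I'll settle the states before looking at age differences. I'll recommend recording only if a difference survives these checks.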